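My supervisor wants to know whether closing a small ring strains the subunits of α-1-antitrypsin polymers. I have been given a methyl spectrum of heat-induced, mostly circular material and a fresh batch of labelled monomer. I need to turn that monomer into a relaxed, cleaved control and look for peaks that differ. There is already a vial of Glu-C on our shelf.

Methyl shifts report local packing, so they sense where the inserted strand ends. Glu-C would cut at P5–P4, omitting four residues and displacing peaks near the foot of sheet A by up to about 0.3 ppm. I could easily call that ring strain. I will instead cut P1–P1′ with bovine chymotrypsin, using about 1:1.5 enzyme to antitrypsin by moles overnight at 37 °C, then quench and isolate free cleaved monomer by anion exchange. Sacrificing much of my batch as covalent complex is worth it for a control with the whole strand.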